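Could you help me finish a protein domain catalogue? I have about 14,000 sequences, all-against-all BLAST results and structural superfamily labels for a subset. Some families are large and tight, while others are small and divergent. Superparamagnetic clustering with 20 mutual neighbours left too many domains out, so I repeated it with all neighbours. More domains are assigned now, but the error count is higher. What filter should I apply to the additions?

Filtering the additions is the natural response, but it misses damage to established clusters, which also gained edges. Their members may account for most added errors even when newcomers are largely correct.

That pattern rests on limited evidence, so first score your shared, gained and lost domains separately:

Error change = change among shared + errors among gained − former errors among lost.

If the shared domains deteriorated, rebuild as follows.

1. Keep pairs with E ≤ 0.1 and set d = −1/log10(E).
2. Cluster at K=2, heating from near zero until everything melts.
3. Freeze every leaf, meaning a cluster that melts without splitting into two or more subclusters of at least three members.
4. Replace each leaf with the member whose summed distance to the others is smallest.
5. Cluster those representatives with the unassigned domains at K=6. Repeat at 20, 64 and all neighbours, scoring representatives by their earliest assignment.

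Compare coverage and error with your fixed-K runs at every stage, and stop when additions become too unreliable. Inspect the early leaves, because freezing preserves their mistakes.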